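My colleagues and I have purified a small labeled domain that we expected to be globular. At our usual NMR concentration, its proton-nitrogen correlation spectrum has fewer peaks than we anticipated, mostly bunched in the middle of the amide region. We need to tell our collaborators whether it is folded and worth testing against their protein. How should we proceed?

A quick verdict of "unfolded" could condemn a folded domain whose aggregation leaves only mobile residues visible. Before replying, collect longer spectra at around 20 μM, raising CHAPS gradually to around 10 mM. If numerous well-spread peaks emerge, it is probably folded. How often this works is unknown, so measure particle size independently. The detergent may also hinder binding. Ask your collaborators for ¹⁵N-labeled partner, mix in a small excess of unlabeled domain with no detergent, and look for weakened or displaced peaks relative to a nonbinding control.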